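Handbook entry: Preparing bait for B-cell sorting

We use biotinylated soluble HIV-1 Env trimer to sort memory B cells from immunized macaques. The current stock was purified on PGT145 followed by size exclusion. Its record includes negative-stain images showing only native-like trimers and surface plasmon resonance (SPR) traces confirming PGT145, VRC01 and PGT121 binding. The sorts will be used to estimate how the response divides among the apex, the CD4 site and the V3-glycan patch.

Most people would accept the images and positive traces and start sorting. However, a column retains whole molecules, with their particular glycans, so PGT145 can yield native-looking bait that underrepresents distant epitopes.

1. Divide one harvest among PGT145, PGT151 and the less selective 2G12, then apply identical size exclusion. This matters most, because a lone stock cannot reveal its own bias.
2. Measure every major epitope cluster by SPR at matched trimer capture. Do not normalize to VRC01, since its binding may also move.
3. Titrate Fabs and calculate stoichiometry as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass). Assess dissociation separately, because stable binding can involve only some of the molecules.
4. Check differences by site-specific glycan mass spectrometry, since overall profiles hide local changes.
5. Choose bait that preserves all three targets, considering 2G12 material or a mixture. Otherwise, poor presentation could be mistaken for a weak immune response.

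Provisionally expect lower CD4-site and V3-glycan binding after PGT145. That direction rests on one genotype, so let your measurements decide.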